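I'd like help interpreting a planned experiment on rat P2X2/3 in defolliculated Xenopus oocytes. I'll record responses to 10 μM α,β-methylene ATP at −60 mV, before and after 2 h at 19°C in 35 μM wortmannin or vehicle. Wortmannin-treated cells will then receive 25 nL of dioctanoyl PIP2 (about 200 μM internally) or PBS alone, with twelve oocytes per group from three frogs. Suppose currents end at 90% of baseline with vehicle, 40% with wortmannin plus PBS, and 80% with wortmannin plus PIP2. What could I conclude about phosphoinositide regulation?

You could conclude that phosphoinositides support P2X2/3 currents and that PIP2 is sufficient to restore most of the lost response, assuming the pattern holds across frogs.

At 35 μM, wortmannin inhibits type III PI4-kinases as well as PI3-kinases, so it limits PIP2 resynthesis. Vehicle shows that rundown costs only 10%, and PBS controls for the injection. Wortmannin has other targets at this dose, but nonspecific damage would hardly be reversed by PIP2, which recovers 40 of the 50 percentage points lost relative to vehicle. Lipid depletion is therefore the sensible explanation. The result establishes functional regulation, while leaving open whether PIP2 binds the channel directly.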